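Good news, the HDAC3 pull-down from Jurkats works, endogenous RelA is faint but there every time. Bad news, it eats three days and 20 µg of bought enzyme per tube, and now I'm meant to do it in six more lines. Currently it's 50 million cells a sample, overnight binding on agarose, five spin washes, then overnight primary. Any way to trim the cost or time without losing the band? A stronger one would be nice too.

Try magnetic beads with less enzyme, shorter binding and faster washes. A weak partner dissociates during five spins, so this could strengthen the band too. Preload 5 µg HDAC3 onto beads matching its tag, bind for two hours at 4°C, and do three cold washes of under a minute each.

Keep 50 million cells for now, but lyse in 300 to 500 µl, since concentration drives binding. Elute in 20 µl sample buffer and load it all. Keep the overnight primary, which is cheap sensitivity, and use a high-sensitivity ECL substrate. You should finish on day two.

First, use one Jurkat batch to compare 2.5, 5 and 10 µg against your current method, including a bead-only control because gentler washing can raise background. If all three are weaker, restore overnight binding while keeping the quick washes. If you still need 20 µg, consider making tagged HDAC3 in HEK293T cells, which supply the folding machinery and corepressors that bacteria lack.

For a stronger band, try 20 ng/ml TNF-α for 20 to 30 minutes to free RelA from IκB, provided stimulation suits your question and your lysis extracts nuclei. If it stays faint, RelA may be mostly deacetylated by harvest, so try giving the cells trichostatin A for a few hours first. HDAC3 binding may not depend on acetylation, so compare with vehicle, each against its own input. Wash the drug out before lysis, since it can block your bait's active site.

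Blot inputs from all six lines before spending enzyme, as RelA levels will vary. Then match samples by total protein and run them together with a Jurkat positive control.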